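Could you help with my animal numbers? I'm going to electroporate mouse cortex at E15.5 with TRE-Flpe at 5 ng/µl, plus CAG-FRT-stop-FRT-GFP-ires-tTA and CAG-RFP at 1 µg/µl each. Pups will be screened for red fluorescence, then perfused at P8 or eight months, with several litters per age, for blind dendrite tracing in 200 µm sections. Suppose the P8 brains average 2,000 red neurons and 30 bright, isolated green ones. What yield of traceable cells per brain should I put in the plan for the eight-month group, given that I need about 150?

Labelling starts when leaky TRE activity makes enough Flpe to remove a stop cassette, after which tTA feedback drives the cell to full brightness. The Flpe plasmid is 200-fold more dilute than the others, and the P8 yield is 30 in 2,000, or 1.5%.

The main question is whether leak keeps recruiting cells. P8 is about 12 days after electroporation, and eight months is about 250. A constant rate in every cell would label roughly a quarter of the red neurons, ruining isolation. That calculation, however, treats all cells and ages as equivalent. Plasmid copies are most abundant just after electroporation, before dilution by division and degradation, and the scarce Flpe plasmid is unevenly inherited. Flpe is also a relatively inefficient recombinase that needs four molecules acting together, so weak leak need not accumulate into recombination. Cells with enough expression should mostly switch early, leaving those with too little. Some late recruitment is possible, but crowding would probably require a severalfold increase, and even a doubling would label only 3%.

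The opposite concern is loss of signal. These neurons stop dividing, so the abundant reporter plasmid is no longer diluted, and CAG expression can persist for many months. Recombination is irreversible, and GFP production thereafter does not depend on continued TRE activity. Most developmental cell death is also over by around P8, so a large decline is unlikely.

Adult arbors, roughly 200–400 µm across, will be cut more often in 200 µm sections. This matters for complete reconstructions, but favouring cells near the middle of the section should keep losses modest for ordinary tracing.

The plan should use about 30 bright, isolated cells per brain at eight months, much as at P8. Five successfully electroporated brains would give about 150, and keeping seven or eight red-positive pups across litters allows for truncated cells and animal losses.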